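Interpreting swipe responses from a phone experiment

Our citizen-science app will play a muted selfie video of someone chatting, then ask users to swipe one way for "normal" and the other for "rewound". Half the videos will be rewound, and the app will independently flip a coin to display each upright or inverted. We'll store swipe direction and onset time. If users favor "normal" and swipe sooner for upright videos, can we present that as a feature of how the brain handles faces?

Best answer: Each swipe comes from weighing an impression of the movement against a threshold for answering "normal", so it reflects decision habits as well as perception. With talking faces, mixed orientations yield a forward preference and slightly quicker answers for upright clips. Neither gap is evident when orientations come in separate blocks, although upright clips are still discriminated better. Your coin-flip version alone therefore can't support that claim.

Have the app randomly send new users either to that version or to one with an upright round and an inverted round, in counterbalanced order. Use identical videos, trial totals and exclusion rules, including those for unfinished sessions. This matters because practice or participant differences haven't been ruled out as the explanation.

For each user and orientation, compute c = −[z(H) + z(F)]/2 and d′ = z(H) − z(F). Here H and F are the "normal" rates for normal and rewound videos, and z is the inverse cumulative normal. Test whether version interacts with orientation for c and log swipe latency.

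Launch both versions, and present any gap that is reliably smaller with separate rounds as dependent on the design.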